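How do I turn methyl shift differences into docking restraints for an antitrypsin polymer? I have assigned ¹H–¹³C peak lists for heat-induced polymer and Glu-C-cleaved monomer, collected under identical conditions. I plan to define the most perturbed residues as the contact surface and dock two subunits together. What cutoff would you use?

Methyl shifts in cleaved antitrypsin depend on the inserted strand's length. Glu-C leaves it four residues short, perturbing the base of sheet A by up to approximately 0.3 ppm, so your cutoff would select a fictitious interface.

First remake the monomer with chymotrypsin, which cuts P1–P1′. Incubate one mole per 1.5 moles of antitrypsin overnight at 37 °C, quench, and purify by anion exchange, expecting substantial loss as covalent complex. Then recalculate √[ΔδH² + (ΔδC/4)²] and discard differences that vanish. You may have little left to dock with.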